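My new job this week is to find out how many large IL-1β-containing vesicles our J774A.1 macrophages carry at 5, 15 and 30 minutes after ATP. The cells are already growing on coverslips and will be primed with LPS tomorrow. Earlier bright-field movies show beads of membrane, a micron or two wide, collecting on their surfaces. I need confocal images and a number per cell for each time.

The obvious first move is the everyday staining protocol with 0.1% Triton X-100. That is about 170 times the Triton I need, though, and I could end up imaging bare cells at every time point. Fixation will not protect me, since 0.01% SDS with 0.004% Triton is already enough to pull these vesicles off.

So, after 45 minutes in 4% paraformaldehyde at 37 °C and a rinse, I will give the coverslips 8 minutes in room-temperature PBS with 0.0015% SDS and 0.0006% Triton. For 10 mL, I need 150 µL and 60 µL of the respective 0.1% stocks in 9.79 mL of PBS. One slow wash follows. I must also make detergent-free blocking, antibody and wash buffers.

What will my number mean? Staining may still take away something like half, so I can only claim "at least this many." That loss is loosely known, so I will take my own ratio of post-staining to post-fixation counts in transmitted light. Cells do not secrete in step, so I will also record what fraction carry vesicles.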